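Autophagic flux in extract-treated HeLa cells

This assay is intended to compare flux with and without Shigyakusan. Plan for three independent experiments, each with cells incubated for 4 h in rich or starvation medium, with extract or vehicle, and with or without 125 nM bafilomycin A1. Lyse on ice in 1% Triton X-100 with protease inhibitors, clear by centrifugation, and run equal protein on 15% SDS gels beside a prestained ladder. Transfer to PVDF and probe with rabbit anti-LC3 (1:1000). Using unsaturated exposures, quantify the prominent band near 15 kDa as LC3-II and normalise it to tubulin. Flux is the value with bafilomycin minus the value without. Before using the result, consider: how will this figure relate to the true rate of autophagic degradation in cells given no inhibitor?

LC3-I is conjugated to phosphatidylethanolamine to form LC3-II on autophagosome membranes. The lipidated form runs faster, at roughly 14 to 16 kDa against 16 to 18 kDa. LC3-II inside the autophagosome is destroyed in lysosomes, and bafilomycin prevents this by blocking acidification. The extra LC3-II that accumulates therefore approximates what would have been degraded.

A prestained ladder cannot assign a lone band near 15 kDa with certainty, so could it be LC3-I? The design already answers this. Four hours of bafilomycin makes LC3-II rise clearly in HeLa cells, especially during starvation, whereas LC3-I stays level or falls. A band that strengthens in the vehicle plus bafilomycin lanes is LC3-II. A 15% gel resolves the two forms, and many LC3 antibodies favour LC3-II, so a faint or absent upper band is unremarkable. The assignment is reasonable and needs no extra experiment.

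The calculated figure is thus a valid relative index of autophagic degradation in uninhibited cells, averaged over the 4 h. It is in arbitrary units and measures LC3-II turnover, so it does not give the mass of cargo degraded per hour. It will probably run somewhat below true turnover, because the block takes time to develop and accumulation can level off, particularly in starved cells. Bafilomycin can also stimulate autophagosome formation a little by reducing mTORC1 activity. The dose and timing are standard and shared by extract and vehicle, so these effects should mainly alter the size of a difference and leave its direction intact.

Compare extract with vehicle within each medium, on the same blot, across the three experiments. Starvation should enlarge the bafilomycin increment. A larger increment with Shigyakusan indicates increased flux. A smaller increment with raised LC3-II in the inhibitor-free lane indicates impaired degradation, while a smaller increment with low LC3-II in both lanes indicates reduced autophagosome formation.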